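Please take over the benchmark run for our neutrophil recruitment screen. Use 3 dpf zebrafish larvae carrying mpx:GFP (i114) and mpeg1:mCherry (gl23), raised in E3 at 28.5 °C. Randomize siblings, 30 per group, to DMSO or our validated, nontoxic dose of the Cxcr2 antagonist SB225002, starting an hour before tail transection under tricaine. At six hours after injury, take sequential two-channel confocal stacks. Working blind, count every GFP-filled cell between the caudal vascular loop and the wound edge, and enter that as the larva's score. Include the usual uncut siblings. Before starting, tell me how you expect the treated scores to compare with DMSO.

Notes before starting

My score will be a count of green cells, so I should first settle whether green means neutrophil here. The i114 line reports mpx regulatory activity from a BAC, and a few macrophages could look faintly green or carry swallowed neutrophil debris. At 3 dpf, though, cells filled with GFP are overwhelmingly neutrophils, and engulfed material tends to sit in puncta. Sequential imaging keeps the mCherry signal separate. The odd miscounted macrophage might narrow a difference slightly, but could hardly erase it.

Then there is SB225002, which was developed against the human receptor and can disturb microtubules at higher exposures. Sick larvae, or larvae with fewer neutrophils, could mimic a recruitment defect. Our dose is already validated as nontoxic, however, and seven hours leaves little time to change neutrophil production. The uncut siblings will show the resting count in the same region, which lies beyond the bulk of the caudal hematopoietic tissue. Tricaine and solvent are shared by both arms.

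Timing deserves the most thought, because Cxcr2 also helps neutrophils move away from wounds. Blocking departure could leave treated tails with as many cells as controls, or more, late in the response. Six hours after transection is around peak accumulation, however, so the count should still mainly reflect arrivals. With the drug present an hour before cutting, Cxcl8 signalling through Cxcr2 is dampened throughout the period when cells are being mobilized. Retention could soften the effect, but I doubt it would reverse it.

Nor should I expect empty wounds. Transection releases peroxide and lipid attractants, and Cxcr1 remains available, so some neutrophils will get there regardless. Thirty randomized siblings per group should resolve a moderate reduction despite the usual scatter between larvae.

I'll report that I expect treated scores to be lower than DMSO on average, with overlapping distributions, and still above the uncut baseline. I'm fairly confident of the direction and less so of the size. I'll run the benchmark as written.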